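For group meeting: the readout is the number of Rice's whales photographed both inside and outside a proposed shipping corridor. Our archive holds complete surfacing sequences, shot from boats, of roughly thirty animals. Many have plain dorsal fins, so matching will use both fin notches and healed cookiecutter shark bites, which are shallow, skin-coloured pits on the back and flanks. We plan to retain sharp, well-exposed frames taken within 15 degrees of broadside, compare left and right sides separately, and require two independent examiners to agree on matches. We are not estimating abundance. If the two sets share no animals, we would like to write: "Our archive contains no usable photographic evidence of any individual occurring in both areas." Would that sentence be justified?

The sentence is modest, since it claims neither that whales stay in one area nor that sampling was complete. Having only thirty animals therefore does not undermine it. Requiring two examiners to agree limits false matches and is a reasonable standard of evidence. However, the sentence describes the whole archive, while the search covers only retained frames, so it matters whether usable evidence can be lost between the two.

A notch reaches the photograph as an outline, which a sharp broadside frame records well. The filter suits that mark, although a distinctive outline can also be recognised from the opposite side, and strictly separate comparisons would miss such a match.

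A healed bite reaches the photograph differently. Being shallow and skin-coloured, it shows mainly through shading or a break in the reflection from wet skin. Its visibility depends on the angles between light, skin and camera, which change as the whale arches and passes the boat. A sharp, well-exposed broadside frame can thus show an apparently smooth flank, while an oblique or partly glaring frame moments later reveals the pits. The filter would keep the first and discard the second.

For the many whales with plain fins, those pits are the only identifying marks in your scheme. An animal could be recognisably photographed in both areas and still yield no match, and the second examiner would not help because both see the same selection. How often this happens is unknown, but one such animal would make the sentence false. Because you hold complete sequences, this can be addressed without new fieldwork.

As planned, then, the sentence would not be justified. Have both examiners search the full sequences, choosing frames by whether marks are legible, including those beyond 15 degrees, and let them compare fin outlines across sides while keeping scar comparisons within sides. If that search also finds no shared animal, the sentence can stand as written.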